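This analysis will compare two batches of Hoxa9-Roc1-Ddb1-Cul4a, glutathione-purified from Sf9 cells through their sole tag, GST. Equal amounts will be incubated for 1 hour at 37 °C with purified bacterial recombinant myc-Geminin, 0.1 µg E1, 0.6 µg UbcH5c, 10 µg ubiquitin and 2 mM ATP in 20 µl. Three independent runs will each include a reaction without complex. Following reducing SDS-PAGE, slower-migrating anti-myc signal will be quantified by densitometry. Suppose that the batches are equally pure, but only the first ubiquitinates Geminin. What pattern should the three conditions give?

Anti-myc detects the substrate's tag, so a slower band is not in itself proof of attached ubiquitin. Aggregated Geminin, another modification or a cross-reacting Sf9 protein could in principle run there. However, every reaction receives the same Geminin and incubation, so aggregates surviving reducing SDS-PAGE would also appear without complex, as would any modification by E1 and UbcH5c alone. Cross-reacting material should be similar in two equally pure batches, and phosphorylation would give a small shift, not a ladder. None of these is a likely source of a repeated ladder confined to one batch.

The first batch should give bands above myc-Geminin in steps of roughly 8 to 10 kDa, possibly merging into a high-molecular-weight smear. The unmodified band will weaken only if conversion is substantial. The second batch should resemble the reaction without complex, showing mainly unmodified Geminin and at most faint upper bands.

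After subtraction of each run's no-complex signal, a consistent excess for the first batch and approximately zero for the second will be read as ligase activity in the first batch only.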